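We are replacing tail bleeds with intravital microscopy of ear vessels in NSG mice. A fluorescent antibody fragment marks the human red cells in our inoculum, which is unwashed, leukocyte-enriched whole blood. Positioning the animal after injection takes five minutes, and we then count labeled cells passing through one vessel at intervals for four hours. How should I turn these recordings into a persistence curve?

Scaling to the first recording is customary, but yours begins when sequestration has already depleted circulating human cells. As they seemingly come back, your curve will probably pass 100% over 2–4 hours, with no visible dip.

Position the mouse first and inject through a catheter while recording. Include about 20 µl of washed mouse red cells fluorescing in another color. At each time, divide the human-to-mouse-tracer ratio by the inoculum's ratio to get the fraction circulating. This behavior has had little independent confirmation, so use those opening minutes to verify it.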